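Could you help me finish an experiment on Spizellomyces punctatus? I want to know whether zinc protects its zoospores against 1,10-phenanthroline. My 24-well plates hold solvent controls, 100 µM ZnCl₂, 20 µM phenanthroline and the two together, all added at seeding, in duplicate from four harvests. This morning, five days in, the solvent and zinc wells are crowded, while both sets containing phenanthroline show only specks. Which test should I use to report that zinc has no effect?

Keep the plates, because those specks may be alive. Zinc can preserve spores without allowing them to develop, and your images cannot separate that outcome from death.

Photograph everything today. Then exchange the liquid in all wells, controls included, for 1 mL of plain medium. Recover any floating spores by gentle centrifugation, put them back, and take another picture to check for losses. Four days later, photograph with unchanged settings, looking for real sporangia as opposed to precipitate.

On each date, subtract the area fraction with phenanthroline alone from that with both compounds. That comparison matters because spores sometimes recover unaided. Test it in a beta mixed model with zinc, chelator, time and their interactions, plus random effects for wells nested within harvests, and correct for multiple comparisons.

A difference that emerges on day 9 means zinc preserved the capacity to recover, although it does not identify a zinc-dependent target. Evidence for this effect is limited, so your species may not show it. If nothing revives, reduce the dose or exposure. If both sets revive equally, raise the dose.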